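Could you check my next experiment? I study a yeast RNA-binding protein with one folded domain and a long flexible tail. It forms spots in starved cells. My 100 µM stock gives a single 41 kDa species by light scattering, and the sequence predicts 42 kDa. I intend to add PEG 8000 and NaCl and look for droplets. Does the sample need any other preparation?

Adding crowder and salt directly is standard, though it can miss condensation when subunits are locked in stable rings or filaments that merely clump. Those proteins need dissociating first, for instance with urea. Your measured mass matches one chain, so there is nothing to dissociate, and urea would probably just weaken condensation.

Go ahead as planned. Try a protein dilution series in buffered 10% PEG and 100 mM NaCl, alongside samples without PEG. Read turbidity, distinguish droplets from aggregates under the microscope, and watch for fusion before calling them liquid.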